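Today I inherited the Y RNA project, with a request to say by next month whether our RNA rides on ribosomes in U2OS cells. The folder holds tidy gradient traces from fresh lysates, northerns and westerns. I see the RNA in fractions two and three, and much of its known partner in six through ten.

Calling it free now could mistake breakup in the tube for its state in the cell, especially with its partner elsewhere. A token fixation could mislead me equally. I may need around 2% formaldehyde, so I'll test 0, 0.5, 1, 2 and 3% for ten minutes at room temperature, then quench. I'll sonicate to open the toughened cells, since cross-linked polysomes can take it. My score is RNA from 40S downward in the tube over total RNA. I'll keep the dose where that plateaus, or the last with good lysis, and live with fatter peaks.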